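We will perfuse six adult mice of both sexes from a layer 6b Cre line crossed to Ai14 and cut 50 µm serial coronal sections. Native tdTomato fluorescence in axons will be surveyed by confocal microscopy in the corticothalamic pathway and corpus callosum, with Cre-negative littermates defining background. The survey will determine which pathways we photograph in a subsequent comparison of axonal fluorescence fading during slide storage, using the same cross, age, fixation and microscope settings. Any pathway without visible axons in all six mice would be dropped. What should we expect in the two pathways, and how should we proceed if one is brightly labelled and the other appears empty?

What you see will depend partly on the driver, because layer 6b lines capture different populations. As I recall, Drd1a-Cre labels a substantial projection to higher-order thalamus, whereas Ctgf-based lines favour cells with mainly ipsilateral cortical connections. My expectation is therefore visible corticothalamic axons, if your line includes those cells, and few or no callosal axons. Judge the callosum near the midline, since labelled cell bodies and local processes border it laterally.

The two pathways differ in more than whether they receive a projection. Bundled axons and terminal fields are easier to see than isolated thin fibres, and dense myelin scatters light. An apparently empty callosum could thus contain axons that antibody amplification would reveal. That would matter for a claim of anatomical absence, but you are choosing where to measure the fading of native fluorescence. The later comparison uses the same cross, age, fixation and settings, so axons invisible now would offer no starting signal then.

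Autofluorescence also differs between grey and white matter, but the same regions in Cre-negative littermates account for that. Ai14 records any past Cre expression, so some bright fibres may originate outside layer 6b, yet they still contain the tdTomato whose fading you want to follow. Missing a usable tract through sampling or one poor perfusion is unlikely with serial sections from six animals, and a bright pathway in the same brains shows that recombination, fixation and imaging worked.

If one pathway is bright and the other appears empty in all six mice, drop the empty one and photograph the bright one as planned. Describe it as having no detectable native fluorescence under these conditions. There is little risk that dropping it costs the storage comparison anything.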